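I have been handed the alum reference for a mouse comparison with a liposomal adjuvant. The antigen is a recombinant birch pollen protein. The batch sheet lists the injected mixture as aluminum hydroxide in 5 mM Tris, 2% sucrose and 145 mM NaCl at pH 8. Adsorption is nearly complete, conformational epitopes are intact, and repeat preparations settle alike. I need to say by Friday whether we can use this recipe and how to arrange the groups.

My first question is whether this reference gives alum a fair chance. Good binding alone would not reassure me if it had been obtained in a buffer of little more than Tris and sugar. At an ionic strength of a few millimolar, aluminum hydroxide can retain the antigen and still immunize badly, although the evidence for that is limited.

The sheet gives 145 mM NaCl, however, and that figure describes what goes into the syringe, so dilution by the gel is already counted. With the Tris, ionic strength is just under 150 mM. The concern does not apply, and I have no reason to reformulate or spend mice on a salt series.

I will approve the recipe as written. Both adjuvants will get the same three antigen doses, with aluminum held constant across the alum groups, and I will include antigen alone. We will keep the existing mixing and holding times, bleed after each immunization, and compare IgG titers at every dose. I can read any difference in the ordinary way, as a difference between these adjuvants for this protein.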